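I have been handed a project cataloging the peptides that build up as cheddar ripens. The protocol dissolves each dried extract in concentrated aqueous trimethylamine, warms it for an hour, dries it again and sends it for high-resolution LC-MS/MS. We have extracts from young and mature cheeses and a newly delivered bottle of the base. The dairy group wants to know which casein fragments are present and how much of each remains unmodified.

My usual approach would be to search for plain casein fragments and treat the base as inert, but that could miss species and misassign peaks. Even fresh or distilled trimethylamine can contain formaldehyde, which forms Schiff bases at peptide N-termini. I could end up crediting the cheese with chemistry from our bottle.

Prevention matters most. I will mix n-propylamine into the trimethylamine solution at 7–9 mol% of the trimethylamine, wait 20 minutes at room temperature, and only then add extract. The primary amine captures the aldehyde first.

My search will allow a variable N-terminal addition of 12.000 Da, or 6.000 in m/z for doubly charged ions. True adducts should have shifted b ions and unchanged y ions.

The evidence covers only a few peptides, and these adducts are reversible, so I cannot predict how much survives drying. I will split one extract among no trimethylamine, untreated reagent and pretreated reagent. An adduct from the bottle should appear only with untreated reagent. A fourth portion, spiked with formaldehyde, will be my positive control.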